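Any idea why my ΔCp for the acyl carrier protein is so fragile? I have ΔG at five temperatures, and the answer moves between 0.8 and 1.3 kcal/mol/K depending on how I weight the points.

Most likely your data contain too little curvature to fix ΔCp. Over 15°C either side of your central temperature, 0.8 and 1.3 kcal/mol/K give curves differing by only about 0.2 kcal/mol, comparable to ordinary error in ΔG. Both are plausible for a protein this size, where I'd expect about 1.

I'd tackle the causes in this order:

- The range is probably too narrow. Run a CD thermal melt in the same buffer and, if it is reversible, include Tm (where ΔG is zero) and the melting enthalpy in the Gibbs-Helmholtz fit. Add a denaturant melt near 5°C too, equilibrated overnight.
- Noisy m-values may be scattering ΔG. Fit the raw curves globally, with m shared or linear in temperature, and weight by measured signal noise.
- The samples may differ. Acyl carrier proteins are very acidic and stabilized by salt and divalent cations, so hold those constant, along with the apo/holo ratio. Prefer urea, since guanidine is itself a salt.
- Less likely, two-state behavior may fail in the cold. Apparent ΔG can then plateau instead of falling, so weighting those points heavily lowers ΔCp. Once you have more range, fit without the coldest points and compare them with the extrapolation. Exclude and report them only if they deviate systematically beyond replicate and prediction error.

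To tell the first three apart, plot midpoint and m against temperature. Smooth midpoints with jumpy m-values favor global fitting, while erratic midpoints suggest sample differences. If both are smooth but dropping an end temperature shifts ΔCp, you probably need more range.

If it stays loose, try DSC at several pH values and take the slope of enthalpy against Tm, or report about 1.0 with the range you found.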